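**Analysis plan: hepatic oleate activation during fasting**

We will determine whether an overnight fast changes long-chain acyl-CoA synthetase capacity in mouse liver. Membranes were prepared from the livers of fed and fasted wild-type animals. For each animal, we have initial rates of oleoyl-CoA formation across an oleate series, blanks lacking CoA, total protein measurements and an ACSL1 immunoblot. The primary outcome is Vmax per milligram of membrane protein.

These enzymes are endogenous, so their C-termini are native. The roughly tenfold activity loss possible with ACSL6 concerns recombinant protein tagged at the C-terminus instead of the N-terminus. That effect is inconsistent across laboratories, and anyone using such constructs should check against untagged enzyme. Our samples need no such control.

We will subtract blanks, normalize to membrane protein and fit the Michaelis–Menten equation for each animal. We will compare apparent Vmax between groups using Welch's t-test, reporting the difference with its confidence interval and presenting ACSL1 abundance alongside it.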